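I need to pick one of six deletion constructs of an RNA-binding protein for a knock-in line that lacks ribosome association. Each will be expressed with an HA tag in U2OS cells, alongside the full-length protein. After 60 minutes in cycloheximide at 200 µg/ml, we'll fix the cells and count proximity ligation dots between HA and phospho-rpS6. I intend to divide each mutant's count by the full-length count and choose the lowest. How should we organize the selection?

Each dot arises where both antibodies find accessible targets close together at fixation, so your ratios will describe cells after an hour of arrest. That treatment sharply reduces the signal of one overexpressed, GFP-tagged protein in HeLa cells, and emetine also lowers that protein's signal. If the same happens in your system, the full-length count could approach background and your ranking could be mostly noise. Dividing won't necessarily cancel the effect, since the constructs might respond differently.

Start with drug-free counts for every construct and a tag-only control. Confirm that the full-length signal is clearly above background. If you need stabilization, try 100 µg/ml cycloheximide for 15 minutes, which preserves the HeLa signal, and compare it with no drug for each construct.

For the low scorers, measure construct and phospho-rpS6 levels, then check on sucrose gradients that the protein has left the ribosomal fractions. Few dots alone don't establish that.

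Make the knock-in from a deletion that is normally expressed, gives little signal without drug despite normal phospho-rpS6, and loses ribosome association on the gradient.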